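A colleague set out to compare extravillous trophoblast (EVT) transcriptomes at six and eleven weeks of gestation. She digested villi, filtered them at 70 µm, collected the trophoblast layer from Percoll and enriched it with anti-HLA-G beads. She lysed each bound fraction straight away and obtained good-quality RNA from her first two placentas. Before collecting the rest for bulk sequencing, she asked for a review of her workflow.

The workflow needs one addition: the bound fraction should be inspected and separated by size before lysis. Digestion releases multinucleated syncytiotrophoblast fragments that are weakly HLA-G-positive and can persist through the filter, gradient and beads. If each holds ten times an EVT's RNA, one fragment per fifty objects supplies about a sixth of the total. RNA quality will not reveal this, and a difference in digestion could pass for a gestational change.

She should process the remaining placentas as follows.

1. Recover the bound material in about 1 mL of cold buffer and hold it on ice.
2. Score several hundred objects in a Hoechst-stained aliquot, using bright field to see their outlines. Record the diameters of mononucleated cells and of fragments, which span roughly 25–80 µm.
3. Disperse the sample thinly in a dish and draw off the fragments with a micropipette under the microscope. Save some as a syncytial reference.
4. If they are too numerous, test a strainer between the measured sizes, near 20 µm. Small fragments pass a 40 µm mesh, while finer meshes may retain large EVTs.
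5. Count again, aiming for no fragments among 600 objects, which gives a 95% upper limit of about 0.5%. Set aside cells for HLA-G and hCGβ staining.
6. Pellet at 300 × g for 5 minutes at 4°C, wash with 1 mL cold PBS, pellet again, aspirate and lyse at once.
7. Confirm strong HLA-G and MMP2 expression, with CGB-family transcripts well below the reference. Use VIM, CD68 and HBB to detect stromal, macrophage and erythroid carryover. CSH1 and PSG expression cannot establish contamination, since it also occurs in EVTs.

The evidence for hand separation is limited, and the mesh and volumes need validating through her own purity and recovery counts. The two existing lysates can no longer be cleaned, so they should stay out of the main comparison.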